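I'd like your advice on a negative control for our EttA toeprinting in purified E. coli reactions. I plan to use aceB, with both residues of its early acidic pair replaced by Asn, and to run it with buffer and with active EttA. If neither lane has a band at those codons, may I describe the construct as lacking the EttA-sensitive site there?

Yes, because you are replacing both acidic residues. On native aceB, those same blank lanes conceal a real site, which takes ATPase-deficient EttA-EQ2 to expose. Neutralising the pair abolishes both that EQ2 band and the gain in protein output with EttA, so the blanks would agree with what is already known about your construct.

Verify the substitutions by sequencing, and include your usual start-codon marker to show that ribosomes load. Then run buffer and 5 µM active EttA as planned, and record blanks at that position as a true negative.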